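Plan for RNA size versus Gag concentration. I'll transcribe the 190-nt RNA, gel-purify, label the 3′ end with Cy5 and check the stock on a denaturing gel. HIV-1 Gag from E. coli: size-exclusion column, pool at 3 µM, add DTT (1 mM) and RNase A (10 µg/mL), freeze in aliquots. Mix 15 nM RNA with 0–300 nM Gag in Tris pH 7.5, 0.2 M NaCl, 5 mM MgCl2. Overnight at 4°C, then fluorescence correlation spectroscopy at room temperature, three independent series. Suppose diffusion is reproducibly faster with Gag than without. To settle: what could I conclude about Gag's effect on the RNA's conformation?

Let's imagine we report that Gag compacts the RNA and turn out to be wrong, despite a clean gel and three matching series. What did we miss? The gel shows the RNA before it meets the protein, and correlation spectroscopy follows whatever carries the Cy5 afterwards. If the RNA is cut overnight, we get short labelled fragments that diffuse quickly, just as a compacted RNA would.

Working back through the ingredients, we find RNase A, added after the size-exclusion column and never removed. At 300 nM Gag we have diluted that stock only tenfold, leaving 1 µg/mL, or roughly 70 nM enzyme against 15 nM RNA. That is about five nuclease molecules per RNA, when one cut near the labelled end is enough to mislead us. The nuclease also rises in step with Gag and is absent from the zero point, so the artefact will be reproducible and may look dose-dependent.

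Could the conditions save us? Cold and salt slow RNase A, but nowhere near enough for an overnight incubation. We can't rely on 1 mM DTT either, because the folded enzyme's disulfides resist mild reduction. Gag may shield some stretches, but it is unlikely to protect every accessible pyrimidine for hours. Binding also adds about 55 kDa per Gag to an RNA of roughly 60 kDa, so real compaction would have to outweigh that extra drag.

We could therefore conclude nothing about conformation, and the faster diffusion most likely reflects RNase A digestion. We should prepare fresh Gag without RNase A, removing bacterial nucleic acid by polyethyleneimine precipitation or high-salt chromatography. Then we run the actual overnight mixtures on a denaturing gel, alongside RNA given the matching RNase-containing buffer alone. Faster diffusion would support compaction only if the Cy5 is still on full-length RNA at the time of measurement.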